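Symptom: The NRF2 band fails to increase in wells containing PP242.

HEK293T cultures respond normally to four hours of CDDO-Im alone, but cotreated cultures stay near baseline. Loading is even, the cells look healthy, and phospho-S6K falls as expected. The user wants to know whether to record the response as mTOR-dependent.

Likely cause: PP242 may be acting on something other than mTOR. Induction in these cells can survive Torin1, rapamycin and starvation despite NRF2's brief lifetime. Falling phospho-S6K confirms only that mTORC1 was inhibited.

Action: Before pursuing a translation defect, repeat the assay with vehicle, PP242, Torin1 (starting at 250 nM), rapamycin (20–100 nM) and serum and amino acid withdrawal. Include wells with and without CDDO-Im throughout, under the same oxygen conditions. Above all, dose PP242 and Torin1, which are chemically distinct active-site inhibitors, to lower phospho-S6K and phospho-4E-BP1 equally. Subtract each condition's baseline from its stimulated NRF2 signal after normalizing to loading. Test these increases against the increase in vehicle.

Interpretation: If PP242 alone removes the increase, record a probable off-target effect. If Torin1 also removes it, follow up mTOR genetically. Until then, record a PP242 effect that may be mTOR-independent.

Limits: This diagnosis has modest support and reports from other laboratories vary, so confirm it locally with the comparison above.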